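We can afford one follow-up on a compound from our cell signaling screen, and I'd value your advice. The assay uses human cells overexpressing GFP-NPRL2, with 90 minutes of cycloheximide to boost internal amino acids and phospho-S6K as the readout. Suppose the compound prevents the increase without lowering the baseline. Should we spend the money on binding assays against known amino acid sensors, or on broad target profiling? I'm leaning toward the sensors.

A cycloheximide response comes from cells that have stopped replacing all their short-lived proteins, so it is not a specific readout of amino acids. In cells like yours, tagged NPRL2, a subunit of the mTORC1 inhibitor GATOR1, can fall well before 90 minutes. Whether that fall raises S6K phosphorylation remains open. Your compound might interfere with sensing, but it might instead preserve an unstable inhibitor or act elsewhere, and a sensor panel would miss those targets.

Before paying for either option, try one inexpensive blot with no cycloheximide. Withhold amino acids for 50 minutes, then resupply them for 10, keeping a starved control. Run that pair with the compound and with vehicle, matching the compound exposure to your screen. Calculate phospho-T389 over total S6K, and confirm that the vehicle cells recover, changing the timings if necessary.

If the compound blunts recovery, sensor assays become a reasonable bet, although it could still act farther downstream. If recovery is intact, or you must decide from the screen alone, choose broad profiling.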